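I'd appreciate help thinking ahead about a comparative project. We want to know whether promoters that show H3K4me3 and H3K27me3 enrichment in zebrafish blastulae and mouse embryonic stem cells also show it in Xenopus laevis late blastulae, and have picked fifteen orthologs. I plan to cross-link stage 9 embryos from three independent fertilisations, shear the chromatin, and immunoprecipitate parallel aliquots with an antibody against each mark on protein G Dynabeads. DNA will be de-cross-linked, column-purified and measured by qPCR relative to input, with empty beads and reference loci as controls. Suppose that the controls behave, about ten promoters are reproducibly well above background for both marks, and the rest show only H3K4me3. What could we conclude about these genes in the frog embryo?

Each immunoprecipitation reports whether a mark is enriched at a promoter across all the chromatin in the sample. Agreement over three fertilisations, with clean bead controls and well-behaved reference loci, makes both signals credible. The ten positive promoters also show that the H3K27me3 pull-down worked in the same material in which the other five were negative.

Could the two marks come from different cells? They could, since a stage 9 embryo contains thousands of cells and is already regionally patterned, so a gene might carry H3K4me3 in one territory and H3K27me3 in another. That would matter if you were claiming that the promoters are bivalent, with both marks on the same stretch of chromatin, which would require sequential ChIP. Your question, though, is whether enrichment for both marks recurs in the frog, and either arrangement gives the same answer to that. Conventional ChIP on zebrafish blastulae or mouse stem cells is also a population average, so you are comparing the same kind of measurement.

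You could conclude that about ten of the fifteen promoters are enriched for both H3K4me3 and H3K27me3 in Xenopus late blastulae, sharing the zebrafish and mouse pattern at the level of the whole embryo. The other five or so carry H3K4me3 without detectable H3K27me3 at this stage, so the pattern is conserved for roughly two thirds of your chosen genes.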